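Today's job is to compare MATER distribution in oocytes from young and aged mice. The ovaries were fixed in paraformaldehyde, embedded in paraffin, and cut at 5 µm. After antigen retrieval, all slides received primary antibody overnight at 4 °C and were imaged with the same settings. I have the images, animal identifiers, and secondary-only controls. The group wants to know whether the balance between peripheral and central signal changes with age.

Seeing MATER beside an overnight incubation makes me think of false cortical rings. Those arise when intact, paraformaldehyde-fixed oocytes spend many hours in antibody, or even in buffer before staining, possibly because incompletely fixed lattice protein moves. Reports vary between labs, so anyone staining whole cells should check a prompt, one-hour room-temperature stain against a delayed one.

My samples, however, were embedded and sectioned before they met any antibody. The center of each oocyte lay exposed on the slide just as its edge did. This is the very preparation used to verify a suspicious whole-mount pattern, so the overnight primary gives me no reason to restain.

I will carry on with the normal analysis. With ages concealed, I will select oocytes at matching follicle stages, cut near their centers, and discard saturated images. After subtracting background estimated from the controls, I will divide mean peripheral intensity by mean central cytoplasmic intensity, leaving out the nucleus. Then I will average the ratios within each mouse and report the difference between age groups with its confidence interval.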